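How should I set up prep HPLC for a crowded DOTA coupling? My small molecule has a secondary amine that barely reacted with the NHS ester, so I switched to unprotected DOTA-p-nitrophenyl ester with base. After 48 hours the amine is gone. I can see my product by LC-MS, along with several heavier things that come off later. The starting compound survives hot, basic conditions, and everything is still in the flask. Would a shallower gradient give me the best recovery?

A better gradient will only separate material you could have converted into product. Those late peaks may be your conjugate with one, two or three extra p-nitrophenyl groups on the chelator, and heat takes them off.

Look for neutral masses of amine + 386.18 + 121.02n, with n running from 0 to 3. In the 2+ charge state, that is a ladder with rungs 60.5 apart. If you find it, put the flask at 70 °C and stir for 3 hours. Don't strip the solvent or add TFA first, since the base should help the cleavage.

Then rerun the LC-MS. You want the upper rungs gone and a bigger product peak. More p-nitrophenol proves little, as leftover reagent makes it too. If the ladder lingers, keep going with hourly samples, and stop if anything starts to decompose. After that, cool, evaporate and run your C18 column.

I can't promise a particular gain, because adduct levels may vary with the reagent batch. Compare your two traces. If there is no ladder to begin with, just purify.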